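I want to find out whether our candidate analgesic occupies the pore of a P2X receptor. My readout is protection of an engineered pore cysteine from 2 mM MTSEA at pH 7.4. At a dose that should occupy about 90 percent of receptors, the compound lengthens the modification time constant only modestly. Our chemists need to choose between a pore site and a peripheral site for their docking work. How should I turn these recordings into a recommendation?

Most people would expect 90 percent occupancy to slow modification tenfold, and would take anything much weaker as evidence for a peripheral site. However, 2 mM MTSEA may nearly saturate modification, possibly because bound reagent waits for slow exposure of the cysteine. If your compound competes with that binding, a tenfold cut in effective reagent concentration might slow modification only twofold.

Before advising the chemists, record at 2 and 0.1 mM MTSEA, with and without compound, at the same measured pH. Include intracellular cysteine as a scavenger, alternate with reagent-free sweeps to track rundown, and measure inhibition after washing out both agents.

For each condition, plot τ against inverse MTSEA concentration with a free intercept, following τ ≈ τmin × (1 + K/C). Slope divided by intercept estimates K, the half-saturating concentration. Then compare protection below K, diluting until the rate ratio is steady.

Strong protection there keeps the pore site plausible, provided altered open probability does not explain it. If the intercepts are negligible, your original comparison stands. Saturation has little direct documentation, so establish it at your own site.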